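## Labeled phenylalanine is concentrated at the cut end

When cut Arabidopsis stems stand in labeled phenylalanine (Phe), free labeled Phe and its product p-coumarate become roughly twenty to thirty times more concentrated in the bottom 2 cm than higher up, although unlabeled pools are similar. Extracting whole stems therefore dilutes the signal and mixes very different labeling states, and standards chosen for the base may miss upper-stem concentrations.

The base has higher lignin-pathway enzyme activity and consumes Phe, so it may capture label from the xylem, but that capture isn't established. The wounded, immersed end may instead load directly from the feed, while xylem-borne label passes through to leaves and flowers.

## Sample the base separately

1. Feed for six hours from 0.5 mL of medium in a 1.5 mL tube, refilled as needed. Labeled Phe at 0.3 mM is workable for measuring Phe and p-coumarate, and 1 mM for later intermediates and flux.
2. Harvest the bottom 2 cm on its own for the strongest signal. Rinsing three times and pooling ten segments is workable.
3. For flux, a workable approach is to follow labeled lignin over time, scaling released monomers to total lignin. Report it as flux in a fed cut end: at 1 mM, most labeled pools keep rising, new lignin differs in composition, and feeding probably speeds lignification.
4. If you need upper segments, run the check below. If label drops steeply, first try centering their standards at one-twentieth of the basal concentration. For the 0.3 mM feed, try 0.2–100 nmol/g fresh weight for labeled Phe and tenfold lower for labeled p-coumarate.

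## Check the profile

Feed three replicate sets at your planned dose and duration. Rinse, then measure labeled and unlabeled Phe and p-coumarate in consecutive 2 cm segments. Include briefly dipped, rinsed stems as a carryover control.

If that control is high, improve rinsing and repeat. If label drops steeply, analyze and calibrate segments separately. If labeling is even and well above the control, one calibration range will do. This shows whether a gradient exists, but not why.

## When whole stems will do

The gradient is known for four-week-old Col-0 stems cut just above the rosette and fed 0.3 mM for six hours. After that feed, one calibration range serves all segments for unlabeled Phe or p-coumarate. The gradient isn't established for other doses, durations, ages, cut positions, immersion depths, genotypes, species or precursors.

To confirm only that label enters lignin, use whole stems fed 0.3 mM for 48 hours. For labeled pools or flux with the six-hour feeds above, use the bottom 2 cm. Under other conditions, check the profile before choosing tissue.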